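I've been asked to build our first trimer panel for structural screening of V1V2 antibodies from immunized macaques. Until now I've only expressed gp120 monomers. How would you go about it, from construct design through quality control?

I'd build about six SOSIP trimers, taking BG505 through the whole process first as your benchmark. Unlike gp120, good yield tells you little, so most of the effort goes into checking conformation.

1. Choose the immunogen-matched strain, BG505, and a few apex-sensitive strains such as Q23, CAP256 SU, ZM233 or T250. Favor viruses your animals' sera neutralize, and use published stabilized versions where possible.
2. Start from SOSIP.664, with the 501 to 605 disulfide, I559P, an improved furin site and truncation at 664. Add further stabilization for poor folders, but leave V1V2 native. A C-terminal His or Avi tag helps with BLI.
3. For the matched strain, add separate N160 and N156Q glycan knockouts, keeping the other stabilization, and a 169 or 171 mutant. Make gp120 or a V1V2 scaffold too, since many vaccine-elicited V2 antibodies won't bind closed trimers.
4. Cotransfect Env and furin plasmids at about 4:1 in 293F cells, testing 30 mL before scaling to a liter. Harvest on day six and expect a few hundred micrograms to a few milligrams per liter. Avoid kifunensine and GnTI-deficient cells, because some apex antibodies need processed glycans.
5. Purify on PGT145, elute with 3 M MgCl2, exchange promptly into TBS, and run SEC. Check N156Q for PGT145 binding first, since some N156 mutants bind poorly and form more non-native particles. For the N160 knockout and other poor PGT145 binders, use 2G12 if they bind it, or Galanthus lectin, purifying the comparison parent the same way.
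6. Check cleavage on reducing and nonreducing gels, and look for strong PGT145 or PG16 binding where expected, with little F105 or 17b binding. Aim for over 90% native-like particles by negative stain. If a prep falls short, deplete it over F105 or change strain.
7. Snap freeze small aliquots at about 1 mg/mL and recheck one after thawing.

Screen the antibodies by BLI, then image binders with a sixfold molar excess of Fab, diluted to about 0.02 mg/mL trimer. Inspect the small particles before discarding them. A Fab seen only on protomers may break trimers apart, or may just need a more open trimer. Try it on N156Q, especially if it neutralizes better without that glycan, since the looser apex can allow intact complexes. This may not work in every strain, and canonical apex broadly neutralizing antibodies usually need N156.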